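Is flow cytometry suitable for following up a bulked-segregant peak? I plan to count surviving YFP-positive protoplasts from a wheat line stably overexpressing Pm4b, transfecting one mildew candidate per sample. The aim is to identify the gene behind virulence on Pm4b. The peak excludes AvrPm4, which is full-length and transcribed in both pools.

Counting cells should work, but your samples need AvrPm4. Natural Pm4 virulence maps mainly to the suppressor SvrPm4, which causes no death with Pm4b alone, whatever instrument reads it. With AvrPm4 present, its GBR_JIW2 allele reduces death and its CHE_96224 allele doesn't. Other variants remain an open question, so use those two as controls.

Confirm killing by AvrPm4, then run both parental alleles of each candidate with and without it, topping up DNA with GUS plasmid. Shortlist genes for which only the virulent allele leaves more fluorescent survivors than AvrPm4 plus GUS.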